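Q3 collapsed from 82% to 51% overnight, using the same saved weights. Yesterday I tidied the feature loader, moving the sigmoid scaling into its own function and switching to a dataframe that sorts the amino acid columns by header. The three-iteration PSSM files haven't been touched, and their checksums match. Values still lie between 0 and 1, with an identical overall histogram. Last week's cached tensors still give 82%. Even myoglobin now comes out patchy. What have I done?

You've almost certainly shuffled the amino acid columns. PSI-BLAST doesn't write them in alphabetical order of their one-letter codes, so sorting by header feeds your saved weights the wrong amino acids' scores. The values themselves are unchanged, which explains the identical histogram and makes the sigmoid an unlikely culprit.

1. Remove the sort and select the columns explicitly in the order your old loader used, most likely that of the PSSM header. Each letter appears twice there, once for log-odds and once for percentages, so take the same block as before, normally the first twenty.

2. Load myoglobin with the corrected code and compare it with last week's cached tensor using numpy.allclose. They should agree to floating-point precision.

3. If they still differ, match each new column to its identical cached column to reveal any remaining permutation, including in one-hot features if you use them. If the columns have no matches, check whether the rows were reordered too, as happens when residue numbers are sorted as text. Failing that, revert the loader and reapply the two edits separately.

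4. Rerun the full evaluation, which should return to 82% without retraining.

Delete any tensors or predictions made since the edit, save the column order alongside the weights, and keep the myoglobin comparison as a regression test.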